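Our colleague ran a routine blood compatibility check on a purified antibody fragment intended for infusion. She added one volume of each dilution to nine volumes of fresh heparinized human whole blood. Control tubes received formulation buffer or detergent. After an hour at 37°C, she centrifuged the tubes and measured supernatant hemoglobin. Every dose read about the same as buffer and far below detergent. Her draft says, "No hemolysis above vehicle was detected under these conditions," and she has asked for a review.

The point to examine in a negative result like this is whether the control cells had the same background lysis as the treated cells. That can fail with washed erythrocytes in serum-free buffer. Deprived of protein, they may lyse during incubation, and the protein being tested can protect them enough to mask modest damage of its own. Such assays need an inert protein, usually matched bovine serum albumin, to set zero.

Her tubes, however, were nine-tenths whole blood. Each contained abundant plasma protein, including the tubes given only formulation buffer. The cells were equally protected throughout, and a little extra albumin in the control would make no practical difference. Vehicle is the correct baseline, and the analysis can be finished in the usual way.

1. She should confirm from her records that all tubes used the same blood draw, added volume, incubation and spin.
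2. She should check that the hemoglobin absorbances lie within the reader's linear range, allowing for any dilution of the detergent supernatant.
3. She should average the vehicle replicates to define 0% and the detergent replicates to define 100%.
4. For every dose, she should convert absorbance A to percent hemolysis using 100 × (A_fragment − A_vehicle) / (A_detergent − A_vehicle).
5. She should plot those percentages with their spread, look for an upward trend, and compare them with the project's acceptance limit. Small scatter on either side of zero is expected from measurement noise.
6. She should state the concentration range, anticoagulant, temperature and exposure time, and include the raw vehicle reading.

Her conclusion is supported as drafted. It describes the fragment in whole blood, which is the relevant setting for an infusion, and makes no claim about cells without plasma. The review can approve it with no additional control and no repeat experiment.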